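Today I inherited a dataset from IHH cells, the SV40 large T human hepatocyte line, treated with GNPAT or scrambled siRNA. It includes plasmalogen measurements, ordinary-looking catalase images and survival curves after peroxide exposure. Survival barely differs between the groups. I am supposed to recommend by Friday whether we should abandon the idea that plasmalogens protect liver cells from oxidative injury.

I can't reject the idea when the scrambled controls probably had little plasmalogen to lose. IHH lacks the import receptor PEX7, stranding PTS2-targeted enzymes in the cytosol and crippling plasmalogen synthesis and α-oxidation. Catalase, a PTS1 protein, and β-oxidation still look fine.

That evidence covers one stock, so I'll stain ours beside HepG2, looking for diffuse thiolase despite punctate catalase. I'll recommend repeating the knockdown in control skin fibroblasts. HepG2 serves for import and α-oxidation, but can be plasmalogen-poor, so it joins the repeat only after measuring comparably to fibroblasts.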